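A simulated bilayer can need nearly twice as many lipids in an all-atom model as in a coarse-grained one before its stiffness can be fitted. Its two layers undulate together only at longer wavelengths, so the old box holds too few usable waves. Standards established on one class have that class's characteristics built into them.

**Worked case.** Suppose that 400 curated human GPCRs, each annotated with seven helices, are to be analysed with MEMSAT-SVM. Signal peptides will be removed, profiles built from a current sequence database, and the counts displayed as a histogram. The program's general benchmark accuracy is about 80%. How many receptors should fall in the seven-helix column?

Answering 320 reuses the benchmark score as the simulator reuses the box, assuming that the new class behaves like the old. Yet a benchmark is deliberately diverse, while a family can probably trigger one weakness over and over. The column could hold nearer 200, falsely suggesting structural variety. That size is a particular fact about this tool, and the analogy cannot say whether the miscounts will be high or low.

General accuracy gives no dependable forecast within a family, even with profiles. Nor is 200 dependable, since GPCR results differ among laboratories. Score several predictors on well-characterized members of each large subfamily, using the intended pipeline, and forecast from those scores. For the histogram itself, use the curated annotations, noting that many are themselves predictions.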